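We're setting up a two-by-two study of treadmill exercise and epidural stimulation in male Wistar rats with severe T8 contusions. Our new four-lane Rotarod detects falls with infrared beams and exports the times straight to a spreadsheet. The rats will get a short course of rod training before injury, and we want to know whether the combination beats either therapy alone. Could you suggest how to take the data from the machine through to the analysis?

A fall sensor gives the same zero to a rat that grips and slips and to one that never grips. After this injury, the latter can make up a third to a half of trained rats, whatever the therapy.

Put a camera on all four lanes, and have a blinded colleague add a yes-or-no forepaw grasp column to the export. Settle that criterion, a retry limit and your analysis rule before starting. Genuine attempts stay in, even at 0 s.

Count non-attempts weekly in all four groups. Fit your factorial model with and without their zeros, and report whether the verdict on the combination changes. You need both because these rats could be refusing, which can shrink the contrasts, or incapable, in which case omitting them inflates recovery.

Compare them with rats that stay on for that week's BBB locomotor score, weight, pain signs and cage-lid grip. If they match throughout, or do well on retry, try coding persistent non-attempts as missing first. If not, make the model with zeros your main one.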